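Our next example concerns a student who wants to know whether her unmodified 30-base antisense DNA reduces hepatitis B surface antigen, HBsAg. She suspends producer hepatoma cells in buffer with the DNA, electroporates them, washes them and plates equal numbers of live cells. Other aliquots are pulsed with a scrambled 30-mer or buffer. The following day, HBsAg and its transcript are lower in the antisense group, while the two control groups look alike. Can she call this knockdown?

Yes, provided it repeats. Some of you will remember that DNA of this length can lower secreted HBsAg whatever its sequence. But recall the condition: the DNA has to be complexed with branched polyethylenimine. How did hers get in? It entered with an electric pulse. There was no polymer and hence no complex, so she has no such background to allow for.

She proceeds in the usual way. First she converts the assay signals to concentrations and checks that viable cell numbers are still comparable at harvest. Then she divides antisense HBsAg by scrambled HBsAg and subtracts the answer from one. A ratio of 0.6 would mean 40% knockdown. Her buffer group would give much the same answer, because the controls agree. She does the same calculation for the transcript after normalizing to a stable reference gene, and repeats the electroporation on separate days to estimate uncertainty.

With RNA and protein falling together and the scrambled DNA doing nothing, antisense activity is the sensible reading.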